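The rim of a rat's retina holds far fewer ganglion cells per square millimetre than the centre, and the rim is what gets lost in dissection. According to my reading, the surviving tissue then gives too high a density and too low a total, however carefully it is counted.

Seawater prefilters also take more than intended. Cartridges meant to stop large plankton remove many tiny cells as well, probably by snagging them in their fibres. Both times, routine preparation disposes of some of the target before measurement starts.

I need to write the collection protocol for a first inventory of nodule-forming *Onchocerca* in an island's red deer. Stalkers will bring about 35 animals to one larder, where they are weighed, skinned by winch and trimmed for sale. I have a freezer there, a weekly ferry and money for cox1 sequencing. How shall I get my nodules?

Having hides frozen for me would suit the ferry. But then the winch would define my sample, as the scissors and cartridge do, and the carcass would carry off whatever held fast to it. My inventory could come up a species short, and I have no equivalent of fitting a coarser filter.

*O. jakutensis* nodules are known to go with the hide, and *O. flexuosa* nodules mostly to stay in the back-muscle fascia. Hides couldn't show that the island lacks *O. flexuosa*. I'll stay for the skinning and inspect each hide beside its untrimmed carcass, covering shoulder blades to sacrum and the thighs. I'll record every nodule's surface and identify worms from both.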